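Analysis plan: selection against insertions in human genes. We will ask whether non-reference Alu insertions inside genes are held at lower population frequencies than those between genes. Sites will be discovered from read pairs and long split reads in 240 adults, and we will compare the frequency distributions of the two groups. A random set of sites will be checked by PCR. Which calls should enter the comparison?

Exclude candidates within 200 bp of 7SL RNA annotations, and mask one library fragment length around reference Alus for read pairs but not long split reads. Otherwise, artifacts will enter the frequency distributions as alleles. Calls near 7SL are often false, a finding that rests on PCR of gene-interrupting candidates without matched controls, and our random check could easily miss them. Pairs beside reference Alus imitate insertions, according to inspection of alignments. We will filter both groups identically, PCR-test gene-interrupting calls as a separate set, and compute frequencies from the retained sites.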